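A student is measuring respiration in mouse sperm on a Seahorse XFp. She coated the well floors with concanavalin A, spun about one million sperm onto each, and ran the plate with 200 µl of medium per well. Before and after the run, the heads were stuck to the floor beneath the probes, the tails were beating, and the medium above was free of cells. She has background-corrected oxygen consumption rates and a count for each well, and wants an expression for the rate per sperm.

The probe records oxygen loss from a temporary 2 µl chamber at the well floor, so measured rate = rate per sperm × sperm enclosed.

When sperm swim evenly throughout 200 µl, the enclosed fraction is 2/200. That calls for about eight million per well and division by the chamber's share alone.

Here, however, the sperm stayed fixed beneath the probe, making the enclosed fraction essentially one. The ordinary calculation therefore holds: rate per sperm = measured rate / sperm in the well. She should keep her loading and divide by her counts.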